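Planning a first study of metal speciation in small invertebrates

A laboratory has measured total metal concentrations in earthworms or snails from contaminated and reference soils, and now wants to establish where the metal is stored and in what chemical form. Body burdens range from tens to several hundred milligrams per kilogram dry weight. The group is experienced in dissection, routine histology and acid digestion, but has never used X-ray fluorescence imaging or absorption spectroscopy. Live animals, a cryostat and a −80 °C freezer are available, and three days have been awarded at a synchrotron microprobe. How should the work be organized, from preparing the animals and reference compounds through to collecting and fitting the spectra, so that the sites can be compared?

Choose one species and five adults per site. Clear their guts for 48 hours on moist filter paper, then snap-freeze dissected tissue unfixed, since fixatives move metals. Cut 20 to 30 µm cryosections of earthworm posterior segments or snail digestive gland onto Ultralene, staining neighboring sections. Keep frozen powder from each animal for bulk spectra, which give the fairest site comparison.

Agree on one or two metals and a cold stage with the beamline scientist. Prepare cysteine, histidine, citrate, phosphate and carbonate references beforehand.

Spend half a day on setup, references and beam damage checks, one on bulk near-edge spectra (XANES), one on maps and point spectra, and keep the rest spare.

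Fit everything in Athena with identical settings and at most three components, treating animals as the replicates. To see whether hotspots represent the tissue, compare them with bulk spectra. Points outside hotspots that give clean spectra may still be enriched, so they can miss the forms in dilute tissue.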